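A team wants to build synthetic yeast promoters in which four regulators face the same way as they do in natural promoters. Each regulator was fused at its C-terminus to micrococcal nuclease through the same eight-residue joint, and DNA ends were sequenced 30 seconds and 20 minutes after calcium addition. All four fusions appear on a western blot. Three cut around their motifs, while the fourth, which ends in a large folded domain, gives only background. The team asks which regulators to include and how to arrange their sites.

The fourth regulator's terminal domain may hold its short-tethered nuclease away from DNA.

**Should that regulator be dropped?** Not yet. Poor reach is plausible, though unproven. Retest with about 33 mostly hydrophilic residues, including 3×FLAG, between regulator and nuclease.

**How can the team learn which way each faces?** Tag the terminus nearest DNA and look for one-sided cuts. If cutting is symmetric, try the other end, since shorter linkers need not help.

**Which data should guide the promoters?** Use 30-second cuts at strand-aligned, strong motifs (p < 0.001). Validate late, poor-motif peaks independently before copying them.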